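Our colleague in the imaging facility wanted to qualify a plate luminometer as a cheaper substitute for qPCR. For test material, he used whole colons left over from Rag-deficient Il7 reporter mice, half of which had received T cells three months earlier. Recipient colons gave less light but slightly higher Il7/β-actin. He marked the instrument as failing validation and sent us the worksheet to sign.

Three months with T cells is long enough to reverse these mice's epithelial hyperplasia, so both readings may be correct. Losing producers cuts light but largely cancels in a ratio to β-actin. Meanwhile, IL-7 consumption apparently frees Il7 from receptor-dependent repression, nudging that ratio upward. This biology is not consistent across laboratories, so he should check it by counting producers in matched sections. He should then divide relative light by relative producer number and see whether that moves with qPCR. The instrument itself is better tested with a luciferase dilution series.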